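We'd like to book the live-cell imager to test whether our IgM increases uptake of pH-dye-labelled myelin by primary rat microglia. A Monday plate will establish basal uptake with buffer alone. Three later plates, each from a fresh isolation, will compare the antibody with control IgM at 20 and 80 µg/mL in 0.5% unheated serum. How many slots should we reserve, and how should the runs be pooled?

One thing in the schedule affects both answers: your basal condition never shares a plate with your treatments. Each later run would rely on a treated group to show where normal lies. If that group drifts because of its treatment, the shift can't be separated from ordinary variation between days, and no pooling method will recover it.

In this assay the drift can be downward. Control IgM can leave primary microglia with less myelin signal at 24 hours than buffer does, for reasons that aren't known. An antibody with no activity could then win on all three plates, and Monday's cells, coming from another isolation, couldn't expose the mistake. Nor is there a fixed correction that we could apply.

Please move the buffer wells onto every experimental plate, with cells and myelin, and exchange both antibodies into that same preservative-free buffer. You can then drop Monday and reserve at least three 24-hour slots, one per isolation, with scans every two hours. We'll calculate background-subtracted areas under the curve, form antibody/buffer, control/buffer and antibody/control ratios within each run, and pool their logarithms. You will receive all three with confidence intervals. Read antibody/buffer to decide whether uptake rose, and only if its interval exceeds 1, read antibody/control to decide whether the rise is specific.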